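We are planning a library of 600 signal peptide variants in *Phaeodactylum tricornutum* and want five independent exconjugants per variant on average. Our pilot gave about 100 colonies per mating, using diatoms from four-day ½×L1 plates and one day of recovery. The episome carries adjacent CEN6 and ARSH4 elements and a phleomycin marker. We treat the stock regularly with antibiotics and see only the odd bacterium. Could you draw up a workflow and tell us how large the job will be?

Your target is 600 × 5 = 3,000 colonies, which implies 30 matings at the pilot rate. You can probably cut that to about 15 by growing the recipients with 5% LB. This roughly doubles the exconjugants from a fixed number of cells. It also roughly doubles each plate's harvest, so you may need only a quarter of the growth plates. A few resident bacteria are no reason to forgo this.

1. Autoclave 10 g agar with 450 mL water. Once it reaches 50°C, mix in 500 mL sterile L1 and 50 mL LB. Pour both growth and mating plates.
2. Give the diatoms four days on this agar under lights at 18°C. Check for bacterial overgrowth by microscopy, then collect at 5 × 10⁸ cells/mL. If bacteria are abundant, reduce them and compare both media before continuing.
3. Grow 50 mL of *E. coli* donor to an OD600 of 0.8–1.0 and resuspend it in 600 µL SOC. This supplies three matings.
4. Combine 200 µL of each suspension, spread, and hold in darkness at 30°C for 90 minutes.
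5. Keep your one-day recovery under growth conditions. A second day roughly triples the count, but the extra colonies may include siblings.
6. Select for 7–10 days on ½×L1 agar containing 20 µg/mL phleomycin.
7. Run a no-donor control and a vector without the maintenance region alongside. The latter should yield at least a hundredfold fewer colonies.
8. Passage a sample of exconjugants, confirm that no donor grows on LB at 37°C, and verify the episomes by transforming extracted DNA into *E. coli*.

The doubling is not established across strains, so first try both growth media at matched diatom density. Set the final number of matings to 3,000 divided by the new colonies per mating, rounded up, and add a few spares.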